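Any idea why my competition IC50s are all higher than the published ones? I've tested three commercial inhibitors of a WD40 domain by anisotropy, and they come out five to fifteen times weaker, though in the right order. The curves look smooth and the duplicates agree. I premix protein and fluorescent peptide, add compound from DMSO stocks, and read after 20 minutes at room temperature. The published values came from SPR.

My best bet is that your assay conditions are inflating the IC50s, since a shared shift with the right ranking is typical of competition. SPR gives a Kd, whereas your compounds must compete with tracer and occupy enough protein to displace it. Protein well above the tracer's Kd can easily cost you tenfold.

First, convert your existing IC50s to Ki using an exact competitive binding model or the Nikolovska-Coleska equation, with the tracer Kd measured in your own buffer and DMSO concentration. Cheng-Prusoff is unreliable here because free and total concentrations differ. If the values land within about threefold of the published ones, you have reasonable agreement. For the next run, use 1 to 10 nM tracer, below its Kd if brightness allows, and protein near the Kd, giving roughly 50 to 70% bound. Very potent compounds may still hit a floor set by the protein concentration, in which case you need a tighter tracer and less protein.

The next possibility is that 20 minutes is too short, because the premixed peptide has to dissociate before compound can bind. Read one plate at 20, 60, 120 and 240 minutes, keeping it sealed and dark. If the IC50s fall while the controls hold steady, use the time at which they level off. Preincubating compound with protein for 30 minutes can also help, and both orders of addition should agree at equilibrium.

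Less likely, the wells contain less compound than you think, through precipitation or adsorption. Make serial dilutions in DMSO, transfer directly into assay buffer with 0.01% Tween-20, and keep final DMSO constant at 1 to 2%. Include unlabeled peptide as a control: if it gives the expected Ki while the inhibitors remain weak, try fresh stocks.

If a gap survives all this, compare your construct, salt, pH and temperature with the papers, then measure one inhibitor by SPR or ITC with your protein. Meanwhile, the assay remains useful for ranking compounds.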